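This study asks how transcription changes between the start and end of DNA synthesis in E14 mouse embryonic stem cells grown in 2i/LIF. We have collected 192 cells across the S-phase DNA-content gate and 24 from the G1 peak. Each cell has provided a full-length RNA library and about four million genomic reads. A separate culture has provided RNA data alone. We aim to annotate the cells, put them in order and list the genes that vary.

No cell will be excluded because of its Seurat phase label. G1 is the fallback for two negative scores, and we expect it for over half of our S-phase cells, well beyond the quarter that zero-centered scores would give. Occasional S and G2/M calls should mark early and late S, respectively. These expectations rest on limited evidence, so we will check them against DNA.

Because progression markers transfer poorly, we will derive them here. Genomic reads will be counted in 80 kb bins, corrected against G1 controls and classified with a two-state hidden Markov model. Omitting X, abnormal chromosomes and blacklisted regions, we will score each cell as 100 × replicated bins / analyzed bins and retain those at 10–90%.

Generalized additive models will relate log expression to this score. Markers must pass a false discovery rate of 0.05 and reach 1 TPM in at least 20% of cells. Their diffusion map must track replication, and Plk1 should rise along the trajectory in the separate culture. We will use these markers only within S-phase.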